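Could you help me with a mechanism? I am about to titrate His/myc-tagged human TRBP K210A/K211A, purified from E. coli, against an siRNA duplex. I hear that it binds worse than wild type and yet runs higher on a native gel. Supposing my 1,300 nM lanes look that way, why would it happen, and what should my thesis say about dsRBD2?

The band runs higher because the complex contains extra copies of TRBP. This mutant binds in one weak step, and its complex keeps enlarging as protein rises, whereas the wild-type complex holds its size from 650 to 1,300 nM.

Why the copies gather is unsettled. Domains left without RNA might stick to one another, or the substitutions might make the protein aggregate by itself. Present both as possibilities.

For your preparation, run each protein on Superdex 200 at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl, and look for a peak that elutes progressively earlier. Include RNA alone to locate the free duplex, and protein alone to ask whether assembly needs RNA. Should the mutant be oversized on its own, repurification or a different substitution is the first thing to try.

In the thesis, give the apparent Kd together with the complex size. Since a larger assembly represents a different binding reaction from wild type's, leave out any conversion of that Kd into dsRBD2's binding energy.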